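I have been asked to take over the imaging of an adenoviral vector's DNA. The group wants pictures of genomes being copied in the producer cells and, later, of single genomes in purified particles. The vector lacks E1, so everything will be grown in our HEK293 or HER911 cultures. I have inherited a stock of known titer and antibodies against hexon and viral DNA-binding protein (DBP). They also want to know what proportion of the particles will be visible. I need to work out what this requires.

My reflex is EdC and copper click, but that ethynyl deoxycytidine recipe belongs to A549 cells. Neither of our lines labels viral DNA usefully with it, however well the vector grows. Tuning the detection would waste my time.

So I need two purchases: 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine. A generic tetrazine lacks the intercalation that accelerates the reaction.

I'll pilot in whichever line will make the batch, with up to 50 µM VdU at 16–20 hours. After fixing, quenching and permeabilizing, I'll stain DBP in far-red, then incubate with fresh 50 µM probe in PBS for 4 hours at 37°C. I want DBP compartments brighter than those in my no-VdU control, and I'll compare infectious yields too. I must also ask whether the vector carries GFP, which would overlap.

For particles, VdU stays in from 4 hours to harvest, because packaging favors late DNA. I can't promise a percentage yet. I'll count click-positive hexon spots over total hexon spots, taking my cutoff from identically stained unlabeled particles.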